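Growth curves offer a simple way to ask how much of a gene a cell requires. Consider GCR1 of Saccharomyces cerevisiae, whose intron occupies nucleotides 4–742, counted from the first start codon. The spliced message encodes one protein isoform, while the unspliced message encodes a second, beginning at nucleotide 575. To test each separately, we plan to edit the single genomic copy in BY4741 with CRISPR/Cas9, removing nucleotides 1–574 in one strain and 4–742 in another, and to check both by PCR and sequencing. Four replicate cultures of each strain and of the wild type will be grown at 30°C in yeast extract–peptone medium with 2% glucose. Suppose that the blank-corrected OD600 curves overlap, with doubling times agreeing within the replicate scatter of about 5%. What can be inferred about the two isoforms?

Growth comparisons work best for genes whose activity limits proliferation in the chosen medium. A dispensable gene would give overlapping curves whatever the edits did. GCR1 suits the method, because it drives glycolytic gene expression and its loss severely impairs growth on glucose. An inactive isoform should therefore produce a defect far beyond the 5% scatter.

Isoform deletions also assume that the products can be separated cleanly, which deserves checking when an intron contains coding sequence. Removing nucleotides 4–742 reproduces the spliced message and eliminates the second start codon. Removing 1–574 eliminates the first start codon and the normal 5′ splice site, while preserving the start at 575. The remaining branch point and 3′ site cannot splice without a donor, and a cryptic donor would not restore the original message. Each strain should thus make its intended isoform.

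The edits could, however, change protein abundance, since transcripts are no longer divided between two fates and the unspliced message loses much of its leader. Extra protein could conceal a moderately weaker isoform. That prevents a claim of equal activity per molecule, but does not undermine the finding that each can do the job.

The supported inference is that either isoform alone, expressed from the native locus, is sufficient for approximately wild-type growth in rich 2% glucose medium at 30°C. Neither is individually required under these conditions. Differences smaller than about 5%, and distinct roles during starvation or on other carbon sources, remain open.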